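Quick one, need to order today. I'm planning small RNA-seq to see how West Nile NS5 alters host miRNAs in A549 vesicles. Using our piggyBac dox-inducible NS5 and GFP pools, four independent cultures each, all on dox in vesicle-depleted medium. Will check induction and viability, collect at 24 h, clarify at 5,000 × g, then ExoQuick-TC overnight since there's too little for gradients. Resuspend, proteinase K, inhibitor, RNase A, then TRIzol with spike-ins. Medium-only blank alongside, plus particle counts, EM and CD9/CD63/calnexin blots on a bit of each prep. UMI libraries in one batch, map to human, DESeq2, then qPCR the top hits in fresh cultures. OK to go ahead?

Let's walk a miRNA from the medium to the read count. ExoQuick brings down protein-bound miRNA along with vesicles, but proteinase K followed by RNase A should remove most of that, and TRIzol then denatures the RNase. The blank covers medium background, while viability, EM and calnexin should flag debris surviving the gentle spin. Both pools receive dox, so that is balanced too.

The weak point comes after lysis, when we have very little RNA. In a standard TRIzol extraction, small RNAs rely partly on longer RNA to carry them down during alcohol precipitation. At low input, some miRNAs, particularly GC-poor ones with stable secondary structure, are preferentially left in the supernatant. Our samples are already scarce, and the RNase step removes exposed RNA that might have acted as carrier.

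If that loss were equal in both arms, we would mainly lose sensitivity. But NS5 could change vesicle release or RNA content, so the arm with less RNA could lose more of those particular miRNAs, looking just like selective packaging. DESeq2 corrects overall scale, and UMIs correct amplification, but neither repairs sequence-specific loss during extraction. A few spike-ins may not behave like the affected miRNAs, and particle counts don't tell us RNA mass. Worse, qPCR on fresh cultures extracted the same way could faithfully reproduce the artefact.

I would go ahead with one change to today's order. Keep the TRIzol lysis and spike-ins, but recover the RNA on a low-input silica column, using the protocol that retains small RNAs, in place of alcohol precipitation. Use it for both the sequencing and qPCR samples. I am fairly sure the risk is real at this input, though whether it would produce false hits depends on how much the yields differ between arms.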